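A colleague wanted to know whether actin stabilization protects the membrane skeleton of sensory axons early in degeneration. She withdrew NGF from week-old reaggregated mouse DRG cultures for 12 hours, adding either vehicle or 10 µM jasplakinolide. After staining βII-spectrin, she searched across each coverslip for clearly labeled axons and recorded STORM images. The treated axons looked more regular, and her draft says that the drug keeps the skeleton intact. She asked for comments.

The draft needs a measurement of how much axon still carries spectrin. Withdrawal at this stage disorders spectrin but leaves its coverage alone. Jasplakinolide at 10 µM maintains order in most regions while depleting some stretches. Searching for clear labeling passes over those stretches, so it overstates the rescue. I recommend repeating the work this way.

1. Run vehicle and drug, each with and without NGF, for equal times. The fed, treated group reveals what the drug itself costs.

2. Add a βIII-tubulin stain and choose axons solely from it, retaining those with interrupted spectrin.

3. Use unbundled axons thinner than 700 nm, from roughly 3 mm beyond the cell bodies to 40 µm short of the tip. Healthy proximal axons appear poorly periodic, although the evidence is sparse, so check the zone in fed controls.

4. Binarize both widefield channels, thin tubulin to continuous centerlines, register the images, and disregard spectrin outside axons. Occupancy equals spectrin-positive centerline length divided by total centerline length. Use a single background-based threshold, and confirm that shifting it does not reorder the groups. Tubulin must be unbroken and in focus across every gap.

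5. Bin the STORM positions every 10 nm along the axon, autocorrelate adjoining 1,900 nm segments, and average for each axon. Amplitude equals the peak near 190 nm minus the trough near 95 nm. Say whether empty segments were included, and test whether that choice alters the conclusion.

6. Present occupancy and amplitude together. A fall in amplitude alone indicates disassembly in place, while a fall in occupancy alone indicates preservation with patchy loss.

The depletion is unexplained and documented only for this dose and culture system, so her own controls must set its size. A 1 µM dose is worth testing against both measures, but it is not known to avoid gaps. These interpretations stop applying once proteolysis and fragmentation begin.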